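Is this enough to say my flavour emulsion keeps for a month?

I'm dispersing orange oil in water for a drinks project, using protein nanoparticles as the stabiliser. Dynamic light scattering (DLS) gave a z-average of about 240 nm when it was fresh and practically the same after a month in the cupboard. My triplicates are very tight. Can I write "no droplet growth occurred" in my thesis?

Best answer: Not yet. Orange oil dissolves slightly in water, so large droplets can grow at the expense of small ones. DLS measures all sizes together, and even a very repeatable z-average can miss that. The evidence comes from a few copolymer-stabilised systems, so test whether yours behaves similarly.

First, reopen your files and compare polydispersities. If they clearly rose, the distribution broadened.

Then follow a new batch weekly from day zero by analytical centrifugation, which sorts droplets by size. Try 1% v/v in 2 mm cells, stepping through 500 to 4000 rpm. Diameter is √[18ηv/(Δρa)], with aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Plot the volume-weighted cumulative curves together and compare their means and, above all, their widths against replicate scatter. Look for a coarse tail or second population, and check for big droplets by microscopy.

If z-averages are all you can get, write that they were unchanged but can miss ripening, leaving the extent of coarsening undetermined.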